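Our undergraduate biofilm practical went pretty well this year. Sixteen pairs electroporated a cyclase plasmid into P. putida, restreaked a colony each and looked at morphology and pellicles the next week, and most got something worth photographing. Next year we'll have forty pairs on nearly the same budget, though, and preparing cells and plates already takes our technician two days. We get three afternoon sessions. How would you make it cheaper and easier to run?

I'd have students prepare their own cells, which removes a big job for your technician and keeps the transformation in their hands. P. putida electroporates well after a few room-temperature sucrose washes.

1. In session one, each pair washes 2 mL of overnight culture three times in 300 mM sucrose, resuspends in 100 µL and electroporates about 50 ng of plasmid. They recover for an hour at 30°C, then plate. Neighboring pairs do cyclase and empty vector, and share the results.
2. In session two, they patch both transformants onto one Congo red plate and inoculate two static 2 mL pellicle cultures.
3. In session three, they photograph, score and pool the class data.

That needs about 100 plates including spares, or 2.5 L of agar, and 100 mL of overnight culture. One midiprep of each plasmid will cover the class. With weekly sessions, refrigerate the transformation plates once colonies appear.

Cuvettes will probably be your main cost, so wash them with water and ethanol, dry and reuse them, keeping each plasmid's set separate. Stagger the starts to limit the electroporator queue, or transform in groups of four if you have only one machine.

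Rehearse once with the real timetable, and keep those transformants as spares for anyone whose plate is empty. If many cyclase transformants stay smooth, check their plasmid by digest, since electroporation can rearrange pBBR1 plasmids carrying rup4959, though other constructs may be fine. If yours is affected and mobilizable, have students plate from shared triparental matings set up the day before.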